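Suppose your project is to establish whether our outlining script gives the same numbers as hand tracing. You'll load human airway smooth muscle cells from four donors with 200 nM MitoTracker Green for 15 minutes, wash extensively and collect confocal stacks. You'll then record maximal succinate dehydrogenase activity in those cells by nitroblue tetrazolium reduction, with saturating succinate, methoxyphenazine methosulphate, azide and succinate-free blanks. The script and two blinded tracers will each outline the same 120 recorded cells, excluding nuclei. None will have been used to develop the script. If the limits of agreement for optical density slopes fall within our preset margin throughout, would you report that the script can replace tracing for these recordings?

The claim is that two ways of outlining the same recordings give the same slopes, so a problem matters only if it undermines that comparison.

MitoTracker loading or confocal illumination might affect enzyme activity, and some tetrazolium reduction occurs without succinate. However, the script and tracers work from identical recordings, so any such effect is present for all three, and your blanks address the nonspecific reduction. Outlining itself could matter more, since formazan is unevenly distributed and including a thin cell margin or part of a nucleus would shift the mean optical density. But that error would appear directly in the slope differences you are measuring.

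Agreement could look too good if the script had been tuned on these cells or the tracers had seen its outlines. Held-out cells and blinding dispose of both concerns, while the second tracer guards against matching just one person's habits. A small average bias could conceal large errors in individual cells, or poor performance in faint ones, but you are requiring limits of agreement to stay within a preset margin throughout.

Finally, the 120 cells come from only four donors. That would constrain a claim about donor biology or performance on other preparations, but your conclusion concerns these recordings, for which 120 paired comparisons are a reasonable test.

Yes, if the limits fall within your margin, I would report that the script can replace hand tracing for these recordings, giving the bias and limits against each tracer as usual. There is little risk that the substitution would materially change your numbers, and I would go ahead as planned.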